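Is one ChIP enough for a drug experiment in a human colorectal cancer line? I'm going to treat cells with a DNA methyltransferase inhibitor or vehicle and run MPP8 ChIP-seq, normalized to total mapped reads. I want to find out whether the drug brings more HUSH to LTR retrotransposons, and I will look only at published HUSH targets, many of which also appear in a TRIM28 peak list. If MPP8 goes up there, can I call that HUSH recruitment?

Your sites are LTRs, many bound by TRIM28, and that is where MPP8 needs a second measurement. MPP8 is a shared subunit, and ChIP collects it whether or not it is in HUSH. When mouse embryonic stem cells lose WDR82, its signal relative to total reads climbs at HUSH-bound IAPEz elements even as TASOR, which defines the complex, drops. Those are genuine targets, so your published list gives no protection. It isn't established that this carries over to drug-treated human cells.

You might ask what produces the climb. Binding with TRIM28 complexes is one possibility, and another is that MPP8 lingers on H3K9me3 while normalization turns losses elsewhere into an apparent gain. You don't have to choose between them to act.

To check your line, run TASOR and MPP8 ChIP-qPCR on the same chromatin at a few HUSH-bound LTRs. Use locus-specific primers and compare drug with vehicle as percent input. If TASOR falls while MPP8 holds or rises, MPP8 is misreporting HUSH there.

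MPP8 alone leaves occupancy at your sites open. Profile TASOR under both treatments, and say "recruitment" only where TASOR increases.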